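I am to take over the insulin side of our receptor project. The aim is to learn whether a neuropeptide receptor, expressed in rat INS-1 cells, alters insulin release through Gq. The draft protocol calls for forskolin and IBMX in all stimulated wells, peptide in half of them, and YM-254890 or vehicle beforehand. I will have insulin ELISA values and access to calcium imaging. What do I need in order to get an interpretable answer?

Above all, I need to know what YM-254890 does to the stimulus alone. In GLUTag cells it suppresses forskolin/IBMX-evoked GLP-1 release, even at 100 nM and with no introduced receptor. I don't know whether that carries over to insulin from INS-1 cells. If it does, simply comparing peptide wells could make stimulation look Gq-dependent or conceal relief from inhibition.

I'll begin by titrating the inhibitor against peptide-evoked calcium flux and taking the lowest dose that gives maximal inhibition. Calcium responses to 15 mM KCl should survive it. For GLUTag secretion, 100 nM with a 15-minute pretreatment and two hours in 1 mM glucose is workable, but I can't assume those conditions suit a beta-cell line.

Next comes the deciding plate. I'll measure basal, stimulus-only and stimulus-plus-peptide release, each with vehicle and inhibitor, in both control and receptor-expressing cells. If forskolin/IBMX is spared and the peptide's effect is clear, the draft stimulus stays.

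If the background drops, I'll try the phorbol ester PMA at 300 nM, since its response is spared in GLUTag cells. I'll repeat the whole layout, because I need to see that it is spared here and that my receptor still shows up. PMA can weaken a receptor's effect. It also activates protein kinase C below Gq, so it might mask a Gq contribution, and it hasn't been shown to reveal one. Should it hide the peptide's effect, my first fallback is 50 mM KCl. There is only limited evidence that this largely escapes suppression, so both checks apply again.

For analysis, I'll calculate 100 × (stimulus plus peptide)/(stimulus only), once for vehicle and once for inhibitor, and plot raw insulin beside it. Anything based only on a suppressed baseline stays provisional.

I'll make the call on a stimulus that passes both checks. If the peptide's effect shrinks, I'll report support for Gq. If it is clear and unchanged, I'll report that it doesn't need Gq, noting the possible bypass if I used PMA.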